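An epithelial damage assay is meant to show how harmful different isolates of the yeast Candida are. In serum-free DMEM, a medium chosen for the host cells, most vaginal isolates barely form their invasive filaments. They look harmless, although the reference strain performs well.

Benchmarking stem-cell-derived lung cells against donor cells meets a similar difficulty. Growing both with the fibroblasts that donor cells require can erode the derived cells' identity, understating the resemblance. Each comparison partly measures how well the common condition suits the candidate.

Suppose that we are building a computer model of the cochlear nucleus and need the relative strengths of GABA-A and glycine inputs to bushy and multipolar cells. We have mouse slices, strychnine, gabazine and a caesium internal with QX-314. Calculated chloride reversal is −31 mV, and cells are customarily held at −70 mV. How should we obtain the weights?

The customary voltage would be our common medium, and a current reversing near it would be the disadvantaged candidate. Which current that is must be learned by measurement. In multipolar cells, GABA-A responses can reverse around −65 mV, roughly 30 mV below the calculation and 10–15 mV below glycine responses. The model could inherit a GABA/glycine ratio severalfold too small, with less error in bushy cells. The cause is unresolved and not every laboratory agrees, so verify it locally.

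Switching to a better condition, as with the yeast, only reduces this error. Instead, construct both current-voltage relations in each cell. Cover −105 to +15 mV before and after strychnine, then confirm block with gabazine. Correct for junction potential and series resistance, and obtain glycine by subtraction. Give the model each component's measured reversal and its slope conductance at −60 mV.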